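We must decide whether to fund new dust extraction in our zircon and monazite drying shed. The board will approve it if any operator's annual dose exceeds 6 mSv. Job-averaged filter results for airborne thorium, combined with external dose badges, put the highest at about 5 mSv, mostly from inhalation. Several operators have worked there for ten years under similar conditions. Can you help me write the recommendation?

Comparing the job average with the threshold is customary, but air-based intakes can be severalfold low, enough to reverse your decision. Check the veteran operators first. If predicted signals are detectable above background, obtain repeated 24-hour urine thorium measurements and, ideally, lung counts. Subtract unexposed-control values, then divide by ICRP Type S predictions for 1 Bq/day over each person's tenure to obtain Bq/day. Compare with that period's air estimates, while verifying coarse-particle collection, differences between coworkers and breathing rates. Resolve persistent disagreement, recalculate individual doses, and only then advise the board.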